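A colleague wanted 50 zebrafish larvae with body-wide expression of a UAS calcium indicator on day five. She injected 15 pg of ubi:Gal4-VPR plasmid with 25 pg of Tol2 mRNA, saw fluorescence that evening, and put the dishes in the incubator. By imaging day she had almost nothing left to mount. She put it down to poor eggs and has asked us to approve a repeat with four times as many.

The telling detail is Gal4-VPR under a ubiquitous promoter, injected together with transposase. At this dose, that combination is expected to kill nearly all embryos however good the eggs are, so quadrupling the batch will not help. Gal4's DNA-binding domain is implicated, because the same VPR attached to QF's is mostly tolerated. She should use QF-VPR and a QUAS indicator, checking health and brightness through day five before scaling up. If she must keep UAS, she should test heat-shock control or much lower doses, bearing in mind that no safe ubiquitous dose is established.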